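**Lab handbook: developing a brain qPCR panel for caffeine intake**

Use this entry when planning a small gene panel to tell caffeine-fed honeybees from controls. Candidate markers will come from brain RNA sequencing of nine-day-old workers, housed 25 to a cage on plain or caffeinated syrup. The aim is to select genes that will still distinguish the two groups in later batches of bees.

1. Sample randomly across many cages. Workers split into nurse-like and forager-like states by day 8, even in dark incubators, and the proportions vary among cages. State separates roughly ten times as many brain genes as microbiota treatment does, so simply taking the top hits could yield a panel that detects state.

2. Record weights and blind hypopharyngeal gland scores, because these support the later labels. Hold brains and carcasses at −80°C so that classification can precede sequencing.

3. Immerse each gutted thorax and abdomen in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS. Surface hydrocarbons reveal the bee's state.

4. Cluster relative peak areas by Euclidean distance and Ward's criterion, including nurses and returning pollen foragers from the source hives. Caged bees grouping with both indicate a mixture.

5. If there is a mixture, first try balancing states across syrups in a small run. An improvement is not assured, and any caffeine effect on state itself gets removed.

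6. Plot each candidate by syrup and state to see which it follows, then order primers for those that follow caffeine.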